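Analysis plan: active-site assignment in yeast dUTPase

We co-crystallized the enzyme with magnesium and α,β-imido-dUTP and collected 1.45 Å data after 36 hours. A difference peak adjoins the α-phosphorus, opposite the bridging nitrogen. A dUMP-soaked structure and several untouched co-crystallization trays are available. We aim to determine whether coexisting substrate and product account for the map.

The peak lies on the attack axis, where freshly inverted product would hold its new oxygen. Soaked dUMP may relax away from that site, falsely implying an intermediate. Our reference will therefore be the untouched co-crystals, aged without replenishment until omit maps show dUMP but no β- or γ-phosphate. Such product can retain its pose even without ordered magnesium. We will build it from omit density and refine it at occupancy 1 − q alongside substrate at q, both tetrahedral. Because precedent covers one enzyme, we will check which reference actually fills the peak.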